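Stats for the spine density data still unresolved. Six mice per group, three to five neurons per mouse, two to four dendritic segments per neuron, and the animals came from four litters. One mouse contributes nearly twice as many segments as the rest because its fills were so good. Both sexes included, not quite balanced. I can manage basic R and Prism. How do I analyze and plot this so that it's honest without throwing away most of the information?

Use a linear mixed model, which keeps every segment while treating mice as the replicates. Keep the well-filled mouse, since the model limits its weight.

With one row per segment and unique mouse and neuron IDs, load lmerTest and emmeans, then run:

`m <- lmer(density ~ group + sex + factor(litter) + (1|mouse/neuron), data = d)`

`summary(pairs(emmeans(m, "group")), infer = TRUE)`

- Litter is fixed because four levels estimate a variance poorly. If whole litters belong to one group, use `(1|litter)` instead and treat the result as preliminary, since your effective n is four.
- Including sex adjusts for the imbalance, but you have too few mice for a useful interaction test.
- Check `plot(m)` and log-transform density if the residuals fan out. A singular fit usually means one variance was estimated as zero, which is tolerable.
- As a cross-check, average segments per neuron, then neurons per mouse, and run Welch's t-test in Prism. Also refit without the well-filled mouse, since brighter fills can reveal more thin spines.

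Make a SuperPlot with small, faint neuron means colored by mouse, large mouse means shaped by sex, and the model's group estimates with 95% confidence intervals. Report the difference, its interval and p value, and the numbers of litters, mice, neurons and segments.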